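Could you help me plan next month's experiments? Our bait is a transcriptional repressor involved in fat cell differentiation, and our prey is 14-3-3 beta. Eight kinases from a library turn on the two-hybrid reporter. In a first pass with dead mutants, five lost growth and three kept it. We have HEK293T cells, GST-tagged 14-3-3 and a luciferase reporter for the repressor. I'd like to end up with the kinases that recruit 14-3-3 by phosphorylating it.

Budget for all eight. Your prey binds many kinases, and one that bridges it to the repressor may phosphorylate the repressor as well. If the bridge suffices for growth, the dead mutant looks just like the active enzyme, so cutting those three could cost you a real regulator.

1. Repeat the yeast assay with dead-kinase and empty-prey controls. Remove only hits that fail to repeat or grow without prey. Where the mutant grows, write "activity not required in yeast; phosphorylation undetermined".
2. Test both forms of each kinase for co-immunoprecipitation with 14-3-3. Association makes a bridge plausible but leaves phosphorylation open.
3. Express the repressor in HEK293T cells with active kinase, dead kinase or empty vector, and check that levels match. Immunoprecipitate the repressor and divide its phosphoprotein stain signal by its total protein signal.
4. Incubate equivalent lysates with immobilized GST-14-3-3, and quantify bound repressor relative to input.
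5. Make your selection here. Keep kinases whose active form raises both phosphorylation and binding above both controls, beyond replicate variation, however their mutants behaved in yeast. Call negatives "not detected", since one new site can be lost in the signal from a heavily phosphorylated protein.
6. Titrate active and dead versions in your luciferase assay. Begin with candidates that also needed activity in yeast and do not bind 14-3-3, as they are the simplest to interpret.

The evidence for this masking is thin, with bridging inferred rather than proven, so I can't say how often it happens. Steps 3 and 4 will show whether yeast and human cells agree for your hits, including the five that looked straightforward.

Because all this relies on overexpression, you will finish with candidates. You will then need a non-phosphorylatable repressor mutant to establish the site, purified proteins to show direct action, and perturbation of the endogenous kinase to show physiological relevance.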